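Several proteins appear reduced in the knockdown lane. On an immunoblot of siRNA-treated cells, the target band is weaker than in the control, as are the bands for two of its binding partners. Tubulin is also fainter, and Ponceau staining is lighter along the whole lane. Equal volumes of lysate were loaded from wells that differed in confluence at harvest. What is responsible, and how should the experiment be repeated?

The knockdown lane is almost certainly underloaded. Equal volumes from wells of different confluence contain different amounts of protein, and the lighter Ponceau and tubulin both reflect this. The blot therefore cannot yet establish either knockdown or loss of the partners.

For a quick estimate, normalize each band to its whole-lane Ponceau signal. If lysate remains, measure its concentration and rerun equal amounts, which may settle the matter without another transfection. For the full repeat, make these changes:

- Seed equal cell numbers, transfect at about 30 to 50% confluence, and harvest at 48 to 72 hours, before the controls overgrow.
- Use two independent siRNAs at about 10 nM, with non-targeting and reagent-only controls.
- Rinse with cold PBS to remove serum protein, drain well, and lyse with protease inhibitors, using less buffer for sparse wells.
- Quantify by BCA assay and load equal protein, typically 20 µg per lane.
- Include control lysate at 100%, 50% and 25% to check that detection is linear.
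- Image the total protein stain before blocking, and quantify unsaturated bands from three independent experiments.

If Ponceau is still uneven with equal protein loaded, check the transfer and swap the lane order.

If the partners look normal after correction while the target stays low, their apparent loss was a loading artifact. If they remain low with both siRNAs, they may be unstable without the target, as is common for subunits of a complex. Unchanged partner mRNA would support that interpretation, and rescue with an siRNA-resistant target would confirm specificity.

A recurring difference in confluence needs its own explanation. Cell loss in all transfected wells suggests reagent toxicity, so use less lipid. Loss with only one siRNA suggests an off-target effect, so replace it. Loss with both suggests that the target supports growth or survival, in which case harvest earlier or seed those wells more densely, since density itself can alter protein levels.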